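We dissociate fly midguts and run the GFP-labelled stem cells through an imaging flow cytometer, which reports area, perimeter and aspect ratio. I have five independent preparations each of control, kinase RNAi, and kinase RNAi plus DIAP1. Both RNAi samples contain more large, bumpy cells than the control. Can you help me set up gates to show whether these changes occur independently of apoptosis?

First repeat the run with a DIAP1-only sample included. That transgene can make stem cells bigger unaided, so your large events might come from it. Credit the RNAi only with enlargement above this baseline.

In intact guts, bigger cells are also bumpier. Dissociation might alter that, so plot 4π × area/perimeter² against area for each genotype. If they are related, draw one narrow area gate, confirm similar sizes inside it, and compare RNAi plus DIAP1 with each single treatment using preparation medians. Shift the gate to check stability, and show ungated results too.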